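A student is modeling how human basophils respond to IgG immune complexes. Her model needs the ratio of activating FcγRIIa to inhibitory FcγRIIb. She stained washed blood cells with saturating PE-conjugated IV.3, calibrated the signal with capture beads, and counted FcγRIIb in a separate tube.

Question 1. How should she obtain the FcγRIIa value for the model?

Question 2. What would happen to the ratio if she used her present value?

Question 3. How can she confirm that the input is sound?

Answer 1. Restain, adding unlabeled aglycosylated 2B6 (10 µg/mL, about 15 minutes on ice) to every FcγRIIa tube, then IV.3 without washing. Omit this block from FcγRIIb tubes.

Answer 2. It would probably overstate activation. Saturating IV.3 also binds FcγRIIb, which is roughly ten times more abundant on basophils, so binding a tenth of it would double the ratio.

Answer 3. Results are mixed across laboratories, so she should compare blocked and unblocked blood. B cell staining should fall to near background while monocytes barely change.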